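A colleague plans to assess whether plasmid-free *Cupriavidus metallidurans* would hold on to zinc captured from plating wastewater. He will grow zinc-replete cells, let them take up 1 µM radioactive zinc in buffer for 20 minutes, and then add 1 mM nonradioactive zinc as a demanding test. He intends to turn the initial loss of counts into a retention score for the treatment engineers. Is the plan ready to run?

The supposedly demanding test would flatter these cells. Under his conditions, a 1 mM chase gives roughly 40% slower initial net label loss than 0.1 mM, so the score would suggest a firmer hold on zinc partly because of the dose he picked. Slower loss of label does not by itself show that less zinc is being exported.

He should keep his pulse, chase with 0.1 mM for 20 minutes, and calculate the fraction of starting counts retained over time. The engineers should receive the initial slope, identified as net tracer loss at 0.1 mM zinc.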